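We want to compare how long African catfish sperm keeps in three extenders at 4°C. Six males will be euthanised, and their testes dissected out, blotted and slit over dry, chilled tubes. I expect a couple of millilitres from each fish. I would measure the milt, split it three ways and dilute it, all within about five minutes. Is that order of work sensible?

Collecting dry and diluting afterwards is the standard order, and its weakness is that any urine in the sample has time to activate the sperm. That matters when stripping fish such as Senegalese sole, where urine is practically unavoidable and milt is best drawn into a syringe already holding extender. Your milt comes directly from dissected testes and never passes the urinary opening. It should stay inactive during brief handling, so go ahead as planned.

1. Keep instruments and tubes dry, since water activates catfish sperm, and blot away blood before cutting.
2. Measure each male's milt, mix it gently and take a baseline motility reading.
3. Divide it into three equal portions and add each extender at the same ratio, rotating the order between males.
4. Refrigerate the tubes together. At each storage time, activate subsamples in triplicate and read them after a fixed interval.
5. Compare extenders within males, counting the six fish as your replicates.

Dry collection also suits your question, because all three extenders receive the same starting material.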